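A hasty observer would take pale patches in a stained fish retina for regions with few neurons. Yet cells under leftover eye jelly stain faintly, which probably makes a dense band look broken while the edges count normally. In general, success where access is easy says little about places where it is hard.

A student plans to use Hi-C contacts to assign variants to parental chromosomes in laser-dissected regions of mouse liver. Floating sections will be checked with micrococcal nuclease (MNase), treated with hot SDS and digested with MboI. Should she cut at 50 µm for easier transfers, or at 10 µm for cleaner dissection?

The parts correspond as follows.

| Retina | Liver |
|---|---|
| Stain | MboI |
| Overlying jelly | Surrounding fixed tissue |
| Uncounted cells | Unrecorded contacts |
| Reassuring edge counts | Reassuring MNase ladder |

The comparison suggests that thick sections will lose contacts and leave variants unlinked. The cutoff has to be known separately: in liver, MboI works poorly above about 10 µm, although MNase copes. Their difference in size may explain this.

Unlike jelly, the obstructing tissue cannot be peeled away, so she should take the thinner option. Fixing in 1% paraformaldehyde for 4 h at 17°C lets 8–10 µm sections withstand even 1.2% SDS at 65°C for an hour. She should verify digestion on a gel using MboI itself, and collect about two nuclear profiles per cell equivalent, because the blade will divide nuclei.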